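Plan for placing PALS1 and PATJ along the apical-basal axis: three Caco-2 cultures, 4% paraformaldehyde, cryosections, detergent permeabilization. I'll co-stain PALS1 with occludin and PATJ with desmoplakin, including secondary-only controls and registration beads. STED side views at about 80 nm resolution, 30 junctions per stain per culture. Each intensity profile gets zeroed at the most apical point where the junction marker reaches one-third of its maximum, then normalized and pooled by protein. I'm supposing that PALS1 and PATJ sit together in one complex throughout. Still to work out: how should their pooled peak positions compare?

Let's imagine we finish with two clearly separated peaks, although the proteins share a complex and every control looks fine. Working backwards, the beads show that our channels align, and the secondary-only samples show that background is low. Neither tells us whether zero marks the same place in both stains.

So we draw the junction. Occludin sits in the tight junction at the top of the lateral membrane. Below that comes the adherens junction, and below that the desmosomes, which contain desmoplakin. We are measuring PALS1 from the top of the tight junction and PATJ from the top of the first desmosome.

Could that difference be too small to matter? With 90 profiles per protein, we could detect a shift of a few tens of nanometres. The first desmosome is likely, as a rough estimate, to lie a few hundred nanometres lower, sometimes much more. The one-third threshold only finds each marker's own edge, and normalization only changes height. Because desmosomes are discrete spots, their depth also varies between sections, smearing the PATJ average.

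We should therefore expect PALS1 to peak near or slightly apical to its zero, while PATJ appears more apical by roughly a few hundred nanometres, probably with a broader peak. That apparent separation is the distance between the reference markers. We should stain both proteins against occludin, where their peaks should coincide, or co-stain PALS1 and PATJ directly.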